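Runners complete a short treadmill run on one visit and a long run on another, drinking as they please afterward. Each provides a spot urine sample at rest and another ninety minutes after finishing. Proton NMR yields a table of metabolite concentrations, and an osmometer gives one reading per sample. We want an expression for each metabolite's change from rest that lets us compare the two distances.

Let O be osmolality and m the amount of metabolite per unit of total solute. Water lowers concentration and osmolality together, so write the reported concentration as C = mO + b, where b is anything that does not dilute, such as background or an imputed constant. Then C/O = m + b/O.

When mO dominates, division recovers m. When b dominates, the apparent fold change becomes O(rest)/O(later). Thus, if longer runs prompt enough drinking to halve osmolality again, they double this artifact.

The equation dictates two checks before dividing. Because mO shrinks with O, verify peaks in the most dilute samples and count unquantifiable values for every distance and time. Exclude broadly unreliable comparisons, flag occasional low measurements, and censor nondetects, since substitution creates b.

Next, with m steady, the slope of log C against log O is mO/(mO + b). It approaches one where division works and zero where it fails. Exercise can change m, so also estimate slopes within groups. Lacking a validated cutoff, consider their uncertainty.

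Model log(C/O) only for quantifiable metabolites that track O, and examine flat ones undivided.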